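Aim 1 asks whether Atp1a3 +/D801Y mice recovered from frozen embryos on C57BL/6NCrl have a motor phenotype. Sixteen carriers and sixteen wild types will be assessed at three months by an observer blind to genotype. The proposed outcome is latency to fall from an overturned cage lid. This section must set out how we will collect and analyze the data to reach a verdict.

Lid latency alone would pass this line as unimpaired despite a large deficit. We will also score movement, hind paw hooking and tail wrapping on video, and test every mouse on a rod, with order balanced and rest between. The metal rod will measure 3 mm by 36 inches and sit between posts 24 inches above padding. Three trials, capped at 60 seconds, will yield fall time, hindlimb lifting and travel, with post arrivals counted as successes. If carriers fall sooner only there, we will conclude motor impairment, then investigate strength and endurance with a grip meter and a several-minute lid hang.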